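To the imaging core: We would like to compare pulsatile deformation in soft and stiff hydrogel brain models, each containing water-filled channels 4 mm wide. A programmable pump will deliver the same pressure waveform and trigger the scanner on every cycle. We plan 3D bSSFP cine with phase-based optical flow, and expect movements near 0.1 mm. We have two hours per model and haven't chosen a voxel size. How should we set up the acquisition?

Thank you for the request. Movement far smaller than a voxel worries most users, but the method you have chosen is designed for it.

Our concern is the narrow boundaries between materials, given that the software sees only changing intensity. A voxel lying across a boundary reports one combined signal, and variations in either component may be interpreted as a shift of the whole. Enlarging voxels for speed may therefore add apparent motion.

In your models, flowing water could supply those variations beside the gel. A coarse scan might overstate wall movement, making the gels seem softer than they are and distorting the comparison between them.

In living brain, this analysis can return inflated displacements once voxels exceed about 1.8 mm, even with the matrix and smoothing distance held constant. Tissue mixing with fluid is suspected, though unconfirmed. Whether gels behave similarly, and at what size, has to be tested.

We suggest starting at 1.2 mm isotropic. On one model, acquire twice each at 1.2, 1.8 and 2.4 mm. Pad the images to a common matrix, track the voxel spacing, and start with a Gaussian window of σ = 6 mm throughout. Check amplitudes against time-integrated phase-contrast velocities. Reject any coarser setting that departs from 1.2 mm by more than the repeat variability, especially upwards, and then use one accepted resolution for every model.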